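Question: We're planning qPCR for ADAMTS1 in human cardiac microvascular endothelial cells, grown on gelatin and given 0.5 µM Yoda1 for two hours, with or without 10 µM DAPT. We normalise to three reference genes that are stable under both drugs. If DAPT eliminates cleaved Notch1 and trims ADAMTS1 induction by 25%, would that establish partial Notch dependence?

Best answer: With a change that small, people will query normalisation, but your stable references cover that. Notice instead that you would have shown that the inhibitor hits its target, without showing what else it hits. When another affected process supports the same response, the target looks more important than it is. In sea urchin embryos, a little too much of the BMP inhibitor Smad6 also suppresses Nodal signalling, probably through related machinery, and changes the body pattern more than BMP loss does.

In your cells, the extra casualty is calcium entry. Though data are sparse, expect 10 µM DAPT to remove around 30% of the calcium response to Yoda1. That could explain your entire effect, even with a perfectly blank Notch1 blot.

So a 25% loss wouldn't by itself implicate Notch, or even γ-secretase. Run fura-2 measurements with the inhibitor present, timed as for your qPCR wells. Add an arm with the ADAM10 inhibitor GI254023X at 5 µM, which blocks cleavage without measurably weakening entry. If induction falls there too, the pathway is supported. If cleavage is blocked but induction survives, suspect DAPT's effect on calcium.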